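What do a peptide aggregate and a lettuce tank have in common? When aggregates form in excess metal salt, X-ray scattering detects the metal inside them. Assigning it all to binding sites gives far too many ions per peptide, probably because some is simply accumulated salt.

In the tank, manganese disappears from the nutrient solution, yet perhaps only half turns up in the plants. The rest possibly precipitates. Whether we count what is retained or what is lost, giving one component the whole amount makes it too large.

**Exercise**

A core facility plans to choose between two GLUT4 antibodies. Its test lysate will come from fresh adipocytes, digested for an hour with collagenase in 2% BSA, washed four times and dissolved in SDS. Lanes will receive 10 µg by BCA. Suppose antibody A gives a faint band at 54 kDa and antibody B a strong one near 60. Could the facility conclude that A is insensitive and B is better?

**Solution**

The stated load gives the cells credit for all protein present, so anything else retained makes it an overstatement. Cell protein matches the bound metal or absorbed manganese, and albumin matches the remainder. Antibody A may be performing well on an underloaded lane. Beyond what either analogy predicts, B may be binding albumin nonspecifically. The facility could choose the worse antibody.

BSA stays with adipocytes despite repeated washing, and correcting the load would leave the false band. Make the test lysate without BSA from digestion onwards, using 0.05% collagenase I and three albumin-free washes. Prepare part of the tissue the original way to compare yield, which preliminary evidence suggests will be similar. Probe both for BSA, and judge the antibodies on the BSA-free lysate.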